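Can cleaning up a sample remove the thing that matters? When a kinase stalled on its substrate is captured on beads, it probably loses a bound ADP molecule. Regulators that help ADP leave then appear to have no job. More generally, a preparation can shed its less secure components and pass off the remainder as the natural state.

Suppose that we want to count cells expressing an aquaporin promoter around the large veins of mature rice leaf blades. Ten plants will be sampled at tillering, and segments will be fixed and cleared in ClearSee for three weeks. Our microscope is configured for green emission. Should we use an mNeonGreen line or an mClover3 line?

Either label must last through weeks of extraction, during which poorly stabilised material may go the way of the ADP. Clearing corresponds to isolation, and lost fluorescence would make active cells look inactive.

ADP can be added back, but these reporters must be preserved from the outset, and sharing a colour does not make them equally preservable. In rice, neither scraping nor overnight fixation adequately saves mNeonGreen. Choose mClover3, which survives provided that the leaf is both scraped and fixed for long enough. Give the adaxial surface two or three razor strokes, then fix for three hours in 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times at the start and every 15 minutes afterwards.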